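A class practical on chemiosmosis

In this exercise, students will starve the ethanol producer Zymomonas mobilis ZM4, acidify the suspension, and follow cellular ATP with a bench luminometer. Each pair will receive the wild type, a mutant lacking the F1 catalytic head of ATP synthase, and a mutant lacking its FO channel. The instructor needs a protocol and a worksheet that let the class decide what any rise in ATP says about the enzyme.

Plan for two treatments per strain, acid and glucose, and leave background subtraction off the worksheet.

The F1 mutant invites subtraction because its ATP does not rise after acid. Using it that way assumes that it makes ATP normally by other routes. Yet glucose, which supplies ATP through glycolysis without the synthase, produces only a weak fold increase in this strain. The FO mutant is no safe substitute. Its fold increase with glucose resembles the wild type's, but it also gives a clear, though reduced, response to acid, for an unknown reason.

1. Grow all three strains with oxygen, which both mutants require.
2. Wash the cells and starve them for three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, containing 2 mM magnesium sulfate.
3. Measure the biomass of each suspension, divide it in two, and sample for starting ATP.
4. Pulse one half with acid and the other with 5 mM glucose, sampling all strains on the same schedule.
5. Use ATP standards to express the readings as absolute ATP per biomass. Ratios alone can mislead, since a high starting level shrinks a fold change.
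6. Compare each mutant's glucose response with the wild type's. A smaller rise that ends at a lower level marks an impaired blank.
7. Plot the three acid traces together, subtracting neither mutant.

Is the glucose treatment sure to settle which blank is good? It is not. The pattern of responses can be relied on for ZM4 starved in this way, and glucose can expose a poor blank, but a normal response does not certify a good one. Have students write that an acid-induced rise which disappears without F1 is consistent with synthase activity, and award full marks for that conclusion with no percentage attached.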